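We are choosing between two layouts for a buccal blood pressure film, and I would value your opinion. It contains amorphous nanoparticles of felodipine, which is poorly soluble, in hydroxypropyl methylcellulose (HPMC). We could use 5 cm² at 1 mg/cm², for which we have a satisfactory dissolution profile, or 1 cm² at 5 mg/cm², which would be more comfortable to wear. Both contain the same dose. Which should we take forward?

Keep the large film as your working choice until you have measured the small one. Equal drug content does not ensure equal release. With amorphous curcumin–chitosan nanoparticles in HPMC, a fivefold rise in loading can more than halve the mass released from a given area. Felodipine may not do this, but you cannot assume even unchanged release per square centimeter, and weight, thickness and entrapment checks would miss the failure.

Cast both loadings and test equal areas side by side, comparing milligrams and percentages. Then confirm release from each full-size design.

If the concentrated film collapses, repeat both loadings under verified sink conditions, assaying filtered medium, unfiltered medium and extracted spent film. Fix the assay if the collapse disappears or the missing drug is in the medium as solids. If felodipine remains in the film, try hydroxypropyl starch first. It restores release for the curcumin particles, where a plasticizer swap and additives that help at low loading fail, though you would need to confirm it for your drug.

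Choose the small film if its measured release at 5 mg/cm² is adequate, and otherwise take the large one forward.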